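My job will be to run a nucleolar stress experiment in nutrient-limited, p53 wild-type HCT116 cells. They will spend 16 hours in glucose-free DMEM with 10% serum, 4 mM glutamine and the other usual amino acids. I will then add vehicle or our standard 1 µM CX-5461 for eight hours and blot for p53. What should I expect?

I'm taking a familiar dose into an altered medium, and if that makes the cells harder to stimulate, a real capacity could vanish into background. It reminds me of CaMKII beta, whose protein clusters escape a spin that readily pellets those of the alpha form.

For that to happen here, the missing nutrient would have to blunt the drug's effect. Glutamine withdrawal does, so that 1 µM can change neither pre-rRNA nor p53, and about 10 µM may be needed. But my medium retains 4 mM glutamine, along with serum and the other amino acids, and removing glucose alone doesn't produce that suppression.

I therefore expect p53 to rise. I'll use 1 µM as written and compare it with vehicle in the same medium.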